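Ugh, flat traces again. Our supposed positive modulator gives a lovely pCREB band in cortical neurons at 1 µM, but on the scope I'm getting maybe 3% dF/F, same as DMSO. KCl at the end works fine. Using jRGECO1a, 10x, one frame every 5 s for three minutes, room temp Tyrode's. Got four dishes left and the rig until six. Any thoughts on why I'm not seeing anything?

My best bet is that your modulator has nothing to amplify. Assuming the Western was done in warm medium, those cells had ongoing activity and ambient agonist, while room temperature Tyrode's leaves them fairly quiet. You could also be missing brief transients between frames, or a response starting after three minutes. KCl only proves you can see a huge, sustained rise.

Warm to 35–37°C, allow ten minutes to settle, and image at 5 Hz with binning and low light. Record three minutes of baseline and about 15 after addition.

- On dish one, add 1 µM compound in conditioned medium, with CO2 or HEPES, to mimic the Western.
- If that works, use dish two for DMSO and repeat the pair.
- If it's flat, use dish two to find a barely effective dose of the target's agonist. Give that dose to dishes three and four, after DMSO and compound respectively.

Compare event frequency and integrated signal per cell, since averaging can flatten scattered firing. Keep blue light off, as it can photoswitch jRGECO1a.

If everything stays flat, skip the final KCl on the last pair and fix them at your Western time point for pCREB staining. A positive stain with flat traces would point towards cAMP, ERK or calcium signals too local to see at 10x.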